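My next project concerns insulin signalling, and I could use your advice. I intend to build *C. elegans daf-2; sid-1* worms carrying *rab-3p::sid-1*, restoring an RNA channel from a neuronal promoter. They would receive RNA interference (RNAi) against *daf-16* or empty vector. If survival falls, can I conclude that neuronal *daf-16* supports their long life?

Most people would first compare the survival curves and trust the promoter. However, in *eat-2; sid-1* worms this transgene also makes the intestine respond to RNAi. If your *daf-2* strain behaves likewise, gut knockdown could pass for a neuronal effect.

Feed intestinal *elt-2* RNAi or empty vector from hatching to your strain, its unrescued parent and an RNAi-competent strain, then compare growth. No response in the competent strain means fixing the RNAi. A responding parent means replacing the background. If yours responds without the parent, drop the neuron-only claim or change strains.

If yours passes, try silencing a fluorescent gut reporter at your assay ages, against the parent and age-matched autofluorescence controls. Extra silencing reveals leakage. Equal silencing is informative only with signal left to lose.

"If it leaks, will another neuronal promoter definitely solve it?"

No, swapping promoters is not a proven cure. Put any replacement through the same tests, and attribute the effect to neurons, intestine or both until you have excluded the gut.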